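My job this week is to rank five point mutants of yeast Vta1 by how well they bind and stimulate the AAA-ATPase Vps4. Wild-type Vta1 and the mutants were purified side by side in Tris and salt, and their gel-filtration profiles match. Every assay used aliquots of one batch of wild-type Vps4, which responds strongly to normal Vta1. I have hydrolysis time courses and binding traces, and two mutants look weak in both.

My first thought is to check which protein carries the mutations. When the variants are themselves AAA-ATPases, they can respond unequally to being purified without nucleotide, and a short incubation with ATP may leave those differences in place. That would call for making each one with and without ADP.

Here the substitutions are all in Vta1, which is not a nucleotide-binding protein. The ATPase is the same responsive batch in every tube, so its purification history cannot differ between the samples I am ranking. The ordinary side-by-side comparison is appropriate, and I will go ahead with it.

1. I will confirm the Vta1 concentrations and inspect a gel, so that a dilute or degraded stock does not pass for a weak activator.
2. I will fit the linear part of each time course, subtract the blank without enzyme, and divide by the amount of Vps4. Controls containing Vta1 alone will reveal any contaminating ATPase.
3. I will plot rate against Vta1 concentration at fixed Vps4 and ATP, adding points where necessary. For each mutant I want the concentration giving half-maximal stimulation, the plateau rate, and its ratio to the basal rate. If a curve never levels off, I will report a bound.
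4. I will subtract the reference signal from the binding traces, verify that sample and running buffers matched, and compare both association and dissociation.
5. I will repeat the measurements with independent Vta1 preparations, including wild type on each run, and rank the mutants with their uncertainties.

If excess protein brings a weak mutant up to the normal plateau, reduced affinity is the simplest reading. If binding saturates while stimulation stays low, activation itself is impaired. Provided the two weak results reproduce, I will report them as effects of the Vta1 mutations under these assay conditions.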